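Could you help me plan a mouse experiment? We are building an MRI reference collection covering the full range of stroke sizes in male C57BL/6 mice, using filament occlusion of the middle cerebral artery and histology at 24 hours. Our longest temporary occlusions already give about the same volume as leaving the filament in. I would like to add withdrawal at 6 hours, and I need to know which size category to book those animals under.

Most people would put them with the permanent group and label that category the maximum. However, your plateau shows only that withdrawal no longer helps, and later reflow may still add damage. In snare-occluded spontaneously hypertensive rats, the working expectation is the permanent volume for release at 2 to 4 hours, but half as much again at 6. That evidence is sparse and other labs' findings are mixed, so measure whether and when it happens in mice.

1. Leave room for a category above permanent occlusion, without assuming the rat multiplier.
2. Pilot permanent occlusion, 6-hour withdrawal, an intermediate time and shams, with humane endpoints and all losses recorded.
3. Verify reflow, equalize anesthesia and feeding, and measure glucose before withdrawal.
4. At 24 hours from insertion, total (contralateral hemisphere area − surviving ipsilateral area) × slice thickness. Record the contralateral to ipsilateral ratio separately for swelling.
5. If late lesions are larger, inspect swelling and shams before rejecting them as surgical failures. If they match, make sure flow really returned.

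Assign categories from that pilot, and label them as 24-hour volumes, since edema may contribute.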